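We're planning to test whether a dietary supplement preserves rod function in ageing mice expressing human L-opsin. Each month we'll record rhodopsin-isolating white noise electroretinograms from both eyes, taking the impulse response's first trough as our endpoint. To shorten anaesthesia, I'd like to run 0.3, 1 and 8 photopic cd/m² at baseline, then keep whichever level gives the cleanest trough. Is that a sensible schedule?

You would be choosing a condition by the quality of a signal before establishing what the signal is. When different processes can produce a similar deflection, selecting the clearest may commit a whole study to the wrong one.

The candidate that concerns me is 8 cd/m². Between about 2.5 and 10 cd/m², the rhodopsin-driven trace can take the form of a reversed cone response, with nearly the amplitude of one driven through L-opsin. Its dip near 40 ms passes easily for the rod trough near 32 ms. The origin is unsettled, but if it involves cone pathways, you could credit the supplement with saving rods when it acted elsewhere. Having dropped the dim levels, you couldn't go back and find out.

Laboratories don't all agree about this reversal, so use the baseline visit to look for it. Record both rhodopsin and L-opsin responses twice at each level, along with steady-background noise. Sort the traces by polarity before measuring them: an early positive wave near 15 ms and a match to the negated L-opsin trace mark an inverted level. Report any such level apart from your rod amplitudes and latencies. Then schedule the monthly visits at the cleanest level with a normal rod shape, most likely 0.3 cd/m².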